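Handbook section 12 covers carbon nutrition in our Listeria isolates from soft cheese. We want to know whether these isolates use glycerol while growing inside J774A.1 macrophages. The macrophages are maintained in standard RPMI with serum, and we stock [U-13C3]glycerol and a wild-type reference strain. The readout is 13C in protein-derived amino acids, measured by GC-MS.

1. Expand the macrophages with glucose, because they tolerate glycerol alone poorly.
2. At infection, wash them into glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine. Keep every later medium glucose-free. This step decides the outcome: even 2.5 mM glucose can abolish host and bacterial labelling while the cultures look healthy. Standard RPMI contains 11 mM, so simply adding tracer invites a false negative.
3. Infect parallel flasks with the reference strain to verify delivery.
4. Harvest at about six hours to limit host damage. Compare viability and bacterial counts with a glucose-fed infection.
5. Analyse host and bacterial protein separately, since the tracer passes through the host first. Correct for natural abundance, then calculate percentage excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the fraction with i of n carbons labelled.
6. Read bacterial enrichment well above the host's as likely direct use. An unlabelled isolate suggests a strain difference only if the host and reference are labelled.

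Withdrawal may increase reliance on glycerol, so these values do not measure its contribution in glucose-fed cells.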